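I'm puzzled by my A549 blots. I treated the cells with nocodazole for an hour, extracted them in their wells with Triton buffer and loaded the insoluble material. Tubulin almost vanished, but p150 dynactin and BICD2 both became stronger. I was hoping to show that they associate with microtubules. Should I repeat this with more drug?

Keep the dose, since your tubulin loss shows that it worked. Your insoluble material includes nuclei, and nocodazole can shift dynein, apparently with dynactin, BICD2 and LIS1, onto the nuclear envelope. A band strengthens whenever such gains outweigh losses from microtubules, so binding remains possible.

Test that explanation in A549 by staining both proteins under four conditions: vehicle and drug, each with and without extraction. Look for a brighter nuclear rim that survives detergent. Use MAP4 as your positive control for depletion, and never normalise these lanes to dynein.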